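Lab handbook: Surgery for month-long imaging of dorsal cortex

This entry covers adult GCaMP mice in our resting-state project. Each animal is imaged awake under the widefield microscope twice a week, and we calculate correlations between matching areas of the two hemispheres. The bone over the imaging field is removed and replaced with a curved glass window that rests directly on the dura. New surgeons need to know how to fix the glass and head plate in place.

Use our usual cyanoacrylate and dental cement. These materials cause blind patches when spread over an intact skull and imaged through, because they set before bubbles and drying flaws can be corrected. UV-cured NOA61 under a coverslip is preferable for that job, although reports are mixed and anyone trying it should check clarity weekly. In this preparation, the glass sits on the dura and adhesive touches only its border. No glue lies in the light path, so there is no reason to change.

1. Give anesthesia and analgesia under the approved protocol, with warmth and eye ointment. The operation is long, and anesthetized mice lose heat and cannot blink.
2. Expose the skull aseptically, remove the periosteum and dry the surrounding bone. Adhesives bond poorly to wet surfaces.
3. Trace the window outline and drill along it intermittently, cooling with sterile saline. This limits heat injury.
4. Lift the flap slowly under saline, taking particular care at the midline. The dura and sagittal sinus must remain intact.
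5. Control bleeding with moist gelatin sponge and rinse until clear. Trapped blood would obscure the cortex.
6. Seat the sterile glass and hold it gently in place. Even contact reduces movement and tissue regrowth.
7. Dry the border and seal it with a small amount of cyanoacrylate, holding the glass until it sets. Sparing application keeps glue from creeping underneath.
8. Attach the head plate with Metabond, covering the seal and all bare bone while keeping the viewing area clean. The cement carries the load during head fixation.
9. Fit a protective cap and provide postoperative care. The cap prevents scratches while the animal recovers.
10. Inspect the window before each session. Loose seals, infection and regrowth need prompt attention.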